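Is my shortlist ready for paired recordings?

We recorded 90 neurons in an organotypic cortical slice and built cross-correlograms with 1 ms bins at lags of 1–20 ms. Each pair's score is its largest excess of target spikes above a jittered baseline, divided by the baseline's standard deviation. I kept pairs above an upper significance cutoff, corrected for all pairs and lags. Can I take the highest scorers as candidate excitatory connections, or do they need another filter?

Yes, go ahead with the highest scorers.

An extra filter is needed when a score rewards dependence in either direction, as mutual information and transfer entropy do. A neuron whose spikes predict another's silence can then rank highly, and such pairs, mostly unconnected, can crowd out real synapses. In that case you split the top scores by the sign of the lagged correlation and keep the positive ones.

Your score measures an excess of spikes above baseline, and you kept only its upper tail. A deficit cannot earn a high value, so that filter has nothing useful to do. You have also searched across delays, which reduces the risk of missing a synapse by looking at the wrong lag.

Proceed with the ordinary checks. Inspect each shortlisted correlogram for a narrow peak at a short positive delay, and rule out sorting artifacts between nearby units. Be wary of broad peaks centered on zero, which suggest shared drive. Then patch the clearest pairs, treating each as a candidate until stimulating the source evokes a response in the target.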